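A diagnostic technician would naturally trust an extraction whose control improves. But lysing dried blood overnight in hot guanidine thiocyanate can raise recovery of the human control DNA while scarce malaria parasite DNA becomes undetectable. The reason is unknown.

A chemist may likewise trust strong reduction to prepare a nanobody for attachment to a lipid. Coupling looks efficient, yet less of the singly attached product forms, probably because an internal disulfide opens too. In both cases, a step made forceful to ensure completeness loses what was wanted.

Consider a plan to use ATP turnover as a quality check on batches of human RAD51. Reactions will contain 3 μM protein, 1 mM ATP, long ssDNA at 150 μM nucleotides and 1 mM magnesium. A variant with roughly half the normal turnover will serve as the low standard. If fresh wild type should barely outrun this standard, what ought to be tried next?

This plan also seeks completeness through a heavy dose, which risks carrying the response past its best. DNA at 50 nucleotides per protomer takes the place of long lysis or harsh reduction, although no common mechanism is implied. Wild type would read low, and a sound batch might be thrown away.

The ATPase activity of human RAD51 rises with ssDNA and then falls. Because variants need not fall equally, excess DNA can bring wild type level with the low standard. The next experiment is therefore to reduce DNA to 9 μM nucleotides, three per protomer, before repurifying anything. Bracket this with ratios of 0, 1, 2, 4, 6, 10 and 30 for both proteins, and fix the routine check at the wild-type peak. If a batch or variant needs more DNA to reach its peak, remeasure its concentration and then test for a binding defect.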